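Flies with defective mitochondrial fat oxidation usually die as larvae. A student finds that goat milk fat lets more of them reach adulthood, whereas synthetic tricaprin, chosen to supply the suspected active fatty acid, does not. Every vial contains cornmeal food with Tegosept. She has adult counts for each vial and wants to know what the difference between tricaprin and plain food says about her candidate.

Write that difference as D = R − T − I, where R is rescue, T is the preparation's toxicity, and I is extra harm from combining it with Tegosept, which can damage mitochondria. Subtracting the control cancels Tegosept's separate effect but leaves I. Thus D can vanish despite real rescue, while milk fat may escape these costs.

Without Tegosept, D′ = R − T, so D′ − D estimates masking. Before rejecting tricaprin, repeat all three diets with and without Tegosept, including healthy flies to reveal toxicity. Evidence for such masking is limited, so estimate its uncertainty from replicate vials.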